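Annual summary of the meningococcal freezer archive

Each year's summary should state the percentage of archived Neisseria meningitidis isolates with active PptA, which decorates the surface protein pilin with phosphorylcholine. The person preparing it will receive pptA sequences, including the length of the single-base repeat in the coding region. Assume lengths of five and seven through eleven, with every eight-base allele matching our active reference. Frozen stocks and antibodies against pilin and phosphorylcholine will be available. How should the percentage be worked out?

1. Enter eight as ON, because it matches a proven active allele. Enter seven, nine and ten as OFF, because they shift the frame.
2. Enter eleven as OFF. Meningococcal PptA with this repeat adds no detectable phosphorylcholine despite its intact frame, so counting all in-frame genes overstates activity. This step affects a small minority of isolates.
3. Enter five as unresolved, since it is in frame but its activity is not established.
4. Blot a few independent five-base isolates for phosphorylcholine beside active and frameshifted controls. Use denatured protein, because pilin sugars can weaken the signal from intact colonies.
5. Probe for pilin, which can switch off independently, and resequence the assayed cultures, because repeats can change during growth.
6. Interpret only blots with correctly behaving controls. Consistent signal makes five ON. Consistent absence with pilin present makes those isolates OFF, without proving that length is responsible. For mixed results, retain "unresolved" and inspect other pathway genes.
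7. Report ON isolates as a percentage of the total, listing unresolved isolates separately.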